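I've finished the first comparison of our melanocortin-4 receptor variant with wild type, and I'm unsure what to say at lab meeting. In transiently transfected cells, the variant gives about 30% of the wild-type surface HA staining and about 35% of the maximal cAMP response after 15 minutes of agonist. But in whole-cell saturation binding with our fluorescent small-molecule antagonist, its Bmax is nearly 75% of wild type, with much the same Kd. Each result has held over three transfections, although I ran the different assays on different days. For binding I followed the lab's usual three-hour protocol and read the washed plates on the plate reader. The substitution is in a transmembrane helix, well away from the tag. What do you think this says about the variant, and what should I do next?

My best bet is that the variant is retained inside the cell but works once it reaches the surface. The cAMP response roughly tracks surface staining, although receptor reserve could hide a modest signalling defect.

There are three plausible explanations for the high Bmax:

- The antagonist may act as a pharmacological chaperone, bringing variant to the surface during those three hours. This is well documented for MC4R mutants and is my first choice.
- The probe may label intracellular receptors, which a plate reader counts too.
- Transfection efficiency may differ between days, though three consistent repeats make that less likely.

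Next, split one transfection each of variant and wild type across all three assays. Measure surface HA on unpermeabilised cells after three hours with vehicle or saturating probe under your binding conditions, with and without brefeldin A (5 µg/mL). A rise blocked by brefeldin indicates rescue. If HA stays low, look by confocal microscopy for intracellular probe that a permeant unlabelled antagonist displaces. Include permeabilised HA staining for total expression. For a true surface Bmax, bind to equilibrium at 4 °C, defining nonspecific binding with impermeant NDP-MSH.

At lab meeting, you could say: "The variant has reduced surface expression with preserved antagonist affinity, consistent with a trafficking defect. I'm testing whether our binding assay rescues it."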